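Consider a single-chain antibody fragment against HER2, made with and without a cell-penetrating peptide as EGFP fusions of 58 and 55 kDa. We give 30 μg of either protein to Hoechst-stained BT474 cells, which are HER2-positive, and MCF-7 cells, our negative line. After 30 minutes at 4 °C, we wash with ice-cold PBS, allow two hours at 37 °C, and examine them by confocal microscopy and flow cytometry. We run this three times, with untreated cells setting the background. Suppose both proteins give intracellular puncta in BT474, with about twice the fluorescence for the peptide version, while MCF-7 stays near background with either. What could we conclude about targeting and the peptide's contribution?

Untreated cells correct for autofluorescence but not for protein sticking, so it is fair to ask whether EGFP itself carries the fusions into cells. To explain your result, it would have to bind BT474 well enough to survive washing while ignoring MCF-7. EGFP has little affinity for cells, fluid uptake is largely stopped at 4 °C, and free protein is removed before warming. The same tag is on both constructs, and the near-background MCF-7 signal shows that general sticking is small.

Equal masses also give slightly unequal molar doses. The peptide version supplies about 5% fewer molecules, which is far too little, and in the wrong direction, to explain a doubling.

The remaining question is whether equal fluorescence means equal protein inside. Flow cytometry counts surface and internal protein together, and EGFP dims in acidic compartments. Your puncta establish that both proteins enter, but after the wash, entry can only move protein that is already bound. The extra signal therefore reflects more protein captured in the cold, more retained during the chase, or less lost to acid and degradation. Each would be a real contribution of the peptide, though this measurement does not distinguish them.

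You could conclude that both proteins selectively bind and enter BT474, as expected for HER2 targeting, and that the peptide roughly doubles the cell-associated signal at two hours without detectably sacrificing selectivity against MCF-7. Improved delivery to the target cells is the likeliest reading. Report it for this bind-and-wash protocol, rather than as a doubled internalisation rate or evidence of cytosolic entry. If you want a number for the internal pool alone, strip surface-bound protein before flow cytometry.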